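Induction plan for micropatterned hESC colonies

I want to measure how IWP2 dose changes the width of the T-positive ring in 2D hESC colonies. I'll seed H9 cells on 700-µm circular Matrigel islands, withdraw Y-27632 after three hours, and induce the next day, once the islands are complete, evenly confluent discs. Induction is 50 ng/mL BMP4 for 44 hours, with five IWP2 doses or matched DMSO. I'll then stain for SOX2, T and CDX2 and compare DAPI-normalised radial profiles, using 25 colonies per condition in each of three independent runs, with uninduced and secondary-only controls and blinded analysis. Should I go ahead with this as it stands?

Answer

The first thing to settle is whether IWP2 can reach the process that sets your ring. It blocks Porcupine, so it prevents secretion of the cells' own Wnt and would do little against added Wnt or CHIR. You are inducing with BMP4, which generates the T domain through endogenous Wnt and then Nodal, so the inhibitor acts in the right place. Colonies of 700 µm at 44 hours should also have enough room and time to separate a SOX2 centre, a T ring and a CDX2 rim.

A ring can narrow for other reasons, particularly cell density, which controls how far inward BMP4 can reach its receptors. Lingering ROCK inhibition could also alter the epithelium. But you remove Y-27632 early and start from evenly confluent discs before treatments diverge, so neither should track with dose. DMSO is matched, and serious toxicity at the top dose would be visible in the DAPI images and as damage to the other two territories.

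Then there is the imaging. Cells tend to pile up around the T domain, so flattening that ridge could reduce raw fluorescence without changing fate. Your DAPI normalisation addresses this, while the uninduced and secondary-only colonies establish the background. A dimmer ring may also look narrower, but full radial profiles retain both height and width, so you can distinguish the two. If T disappears at high doses, that is an expected endpoint, and the DMSO colonies will show that induction and staining worked.

Finally, T is not exclusive to primitive streak, since amnion-like cells near the edge can express some, and CDX2 also appears in mesoderm. That would matter if you were assigning definitive lineages, but your question is the width of the T-positive domain, which you measure directly. Three independent runs of 25 colonies per condition should comfortably resolve a substantial trend.

Yes, run it as written. I'm quite confident it will give an interpretable answer, most likely a ring that narrows and fades as IWP2 rises.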